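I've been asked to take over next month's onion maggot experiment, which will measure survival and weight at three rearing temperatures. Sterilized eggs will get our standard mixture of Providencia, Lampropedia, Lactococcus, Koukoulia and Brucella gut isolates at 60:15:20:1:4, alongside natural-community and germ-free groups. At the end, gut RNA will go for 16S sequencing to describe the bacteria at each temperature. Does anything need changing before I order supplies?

The RNA makes me pause. When RNA profiles set the mixing ratios, these larvae survive worse than with no bacteria at all, although DNA-based ratios give normal survival. If I were designing a recipe, I would start from DNA and check survival and weight against both controls, since comparisons of the two templates vary from lab to lab.

But my strains and ratios are already fixed, and those controls are included. The sequencing comes afterwards and cannot change what the eggs receive. I'll order the RNA kits and prepare our usual mixture.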